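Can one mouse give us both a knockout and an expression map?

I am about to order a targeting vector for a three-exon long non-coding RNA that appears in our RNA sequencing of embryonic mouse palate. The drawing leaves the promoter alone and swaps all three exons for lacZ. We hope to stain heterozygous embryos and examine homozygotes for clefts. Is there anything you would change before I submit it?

Swapping the whole gene is standard, but it assumes the promoter alone ensures reporting. At Hotair, near-complete replacement yields a phenotype without a usable stain, while replacement from exon 2 yields both. That is a single locus, so treat this as a precaution. For your map, preserve exon 1 and intron 1, and give lacZ its own start codon and Kozak consensus in exon 2. The leftover RNA could still work, so make your full deletion too and compare palates. Trust either stain only once it matches wild-type in situ hybridization.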